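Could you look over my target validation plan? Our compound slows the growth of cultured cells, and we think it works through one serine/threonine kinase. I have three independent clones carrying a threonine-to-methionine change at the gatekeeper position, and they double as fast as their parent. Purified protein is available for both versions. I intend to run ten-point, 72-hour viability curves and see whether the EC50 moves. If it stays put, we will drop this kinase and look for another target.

Don't drop the kinase on that result. Gatekeeper changes often weaken an enzyme, and cells can double normally with half the activity, apparently by leaning on another kinase. If your compound inhibits that one too, the added sensitivity can cancel or outweigh the resistance. The activity measurement and the extra compounds below matter most.

1. Measure how well both proteins phosphorylate a separate substrate without drug, normalized to enzyme amount. Autophosphorylation can survive the loss of substrate phosphorylation, and ATP consumption cannot tell them apart. Try other substitutions too, and keep the resistant one nearest wild-type activity.

2. List paralogs and coexpressed kinases in the same pathway. Test your inhibitors on these possible backups, starting with those that have small gatekeepers.

3. Run full curves on the parent and all clones with four compounds. Use your own, a selective backup inhibitor, a second target inhibitor that the mutant enzyme resists and that spares the backup, and an unrelated drug to reveal general changes in sensitivity.

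4. Calculate R = EC50(mutant)/EC50(parent) in each independent experiment. Average the log ratios, find their confidence interval, and transform back. Repeat enough to resolve a 1.5-fold shift.

5. Read the compounds together. An R clearly above one for target inhibitors alone supports your mechanism. An R below one suggests greater dependence on something else the compound hits. Compensation is supported if the clones are also hypersensitive to the backup inhibitor, but not to the sparing or unrelated drugs. With a weakened enzyme, an R near one settles nothing.

6. If doubt remains, measure substrate phosphorylation in treated cells and see whether restoring full kinase activity removes the hypersensitivity. Unchanged backup mRNA does not exclude compensation.

These extras matter less if the mutant is fully active or shows strong, specific resistance. The compensation explanation rests on drug responses for a single kinase, so take step 6 seriously. Even confirmed compensation would leave your compound's mechanism in the parent unproven.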